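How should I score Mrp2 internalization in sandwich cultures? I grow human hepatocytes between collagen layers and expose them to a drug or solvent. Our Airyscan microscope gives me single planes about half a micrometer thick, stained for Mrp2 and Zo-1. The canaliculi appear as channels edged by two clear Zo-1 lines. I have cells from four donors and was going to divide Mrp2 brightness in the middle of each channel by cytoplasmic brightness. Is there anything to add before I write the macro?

Best answer: Move your numerator onto the Zo-1 lines and leave the middle out. A plane that thin can pass through microvilli in one channel and empty lumen in the next, changing central brightness without any internalization. That can blur a drug effect, and inside/total inherits the same weakness. Two equally bright junctions show where membrane is in focus.

Have the macro draw perpendicular profiles, 8 µm by 0.3 µm, across straight, unbranched stretches. Judge them on Zo-1 only, requiring peaks 0.8–2.5 µm apart, heights within 15%, a valley under 20% of the lower peak, and flat tails. Keep the best 20–30 per image by symmetry and valley depth.

Now sum Mrp2 on both sides. M covers 0.5 µm centered on each peak, N the next 0.5 µm outward, and F 1 µm of deeper cytoplasm. Internalization lowers M/(N + F). Compare treatments with donors as replicates.

The optical explanation is untested, and these dimensions come from rat tissue. Adjust the spacing to your channels and confirm that a known retrieval stimulus lowers the score.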